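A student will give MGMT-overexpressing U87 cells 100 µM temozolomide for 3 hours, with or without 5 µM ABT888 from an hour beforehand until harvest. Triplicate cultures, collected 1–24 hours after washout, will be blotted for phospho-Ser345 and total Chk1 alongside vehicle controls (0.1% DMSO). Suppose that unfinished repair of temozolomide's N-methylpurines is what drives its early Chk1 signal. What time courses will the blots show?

Temozolomide mainly produces N7-methylguanine and N3-methyladenine, plus some O6-methylguanine. Excess MGMT removes the latter, largely eliminating the late, mismatch-repair-dependent signal. The N-methylpurines undergo base excision repair, whose abasic sites and strand breaks disturb replication forks and activate ATR, which phosphorylates Chk1 at Ser345. ABT888 inhibits PARP, so these intermediates persist longer.

Could ABT888 generate a lasting signal by itself? Spontaneous damage would have to rival the methylation burst. However, ABT888 traps PARP weakly, U87 cells are competent in homologous recombination, and exposure lasts at most 28 hours. Its own contribution should therefore be small beside that of the combination.

With temozolomide alone, phospho-Chk1 should rise above vehicle within the first few hours after washout, then fall toward baseline by 24 hours as repair finishes. With ABT888, it should appear early, probably be stronger, and stay elevated at later harvests, when the temozolomide-only signal has faded. Vehicle lanes should remain faint and total Chk1 roughly constant, so the phospho-to-total ratio will show a transient response that PARP inhibition prolongs.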